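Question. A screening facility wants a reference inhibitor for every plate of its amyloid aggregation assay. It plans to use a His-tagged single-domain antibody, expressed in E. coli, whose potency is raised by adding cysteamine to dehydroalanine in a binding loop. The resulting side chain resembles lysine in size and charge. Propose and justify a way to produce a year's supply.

Model answer. The resemblance invites replacing a chemical product with an encoded one. However, a reaction can alter geometry as well as attach a group, and copying the group alone may leave the useful change behind.

Here, thiol addition gives a D/L mixture at the alpha carbon, whereas translation gives only L. Lysine can fail to reproduce the gain even after identical chemical treatment, possibly because the D form is active or the adduct's loop is rearranged. Evidence is limited to one site, but a weakened reference would flatter every compound screened.

The facility should therefore express the cysteine precursor, convert it to dehydroalanine and add cysteamine. Each batch needs an activity assay, because mass cannot reveal the epimer ratio. Before any switch, it should compare parent, adduct, lysine variant and chemically treated lysine variant in one dilution series, accepting lysine only if both dose response and inhibition mechanism match the adduct's.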